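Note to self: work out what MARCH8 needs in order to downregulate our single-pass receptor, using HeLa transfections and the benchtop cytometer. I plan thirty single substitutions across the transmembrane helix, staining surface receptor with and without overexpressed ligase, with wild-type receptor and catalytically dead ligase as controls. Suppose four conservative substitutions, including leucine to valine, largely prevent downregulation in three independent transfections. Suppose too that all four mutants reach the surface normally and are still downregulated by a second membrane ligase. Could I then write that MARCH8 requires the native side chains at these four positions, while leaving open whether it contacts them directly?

We want to attribute the resistance to losing a native side chain, so we need to know what else the substitutions change. A misfolded or retained receptor could look resistant because there is little at the surface to remove, but all four mutants arrive normally. They might have lost the ability to be ubiquitinated or internalised at all, but the second ligase still downregulates them. A poor transfection is unlikely to spare the same four mutants three times, and the dead ligase ties the wild-type response to catalysis. So we have a real defect with some selectivity for MARCH8.

Each substitution, though, both removes one side chain and installs another. Going from leucine to valine, we lose a methylene, but we also put a branch on the beta carbon, next to the backbone. That changes the shape of the helix surface and can alter its flexibility and packing. MARCH8 might need the leucine, or it might accept alanine, methionine and phenylalanine there and be obstructed by valine. The new residue could, for example, favour a receptor dimer that hides the face MARCH8 recognises.

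Would our controls separate those cases? Such a receptor could still traffic normally and be removed by a ligase that recognises another feature, so both explanations predict everything we have supposed. Calling the changes conservative makes a strict requirement tempting, but similar hydrophobicity does not guarantee similar packing. Leaving direct contact open doesn't help either, because even an indirect requirement implies that other residues would fail, and thirty substitutions across a helix give us only one or two per position.

There is therefore a real risk that "requires the native side chains" would be contradicted by the next residue we tried. We should write that these four substitutions, each named, impair downregulation by MARCH8 while sparing surface delivery and downregulation by the second ligase.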